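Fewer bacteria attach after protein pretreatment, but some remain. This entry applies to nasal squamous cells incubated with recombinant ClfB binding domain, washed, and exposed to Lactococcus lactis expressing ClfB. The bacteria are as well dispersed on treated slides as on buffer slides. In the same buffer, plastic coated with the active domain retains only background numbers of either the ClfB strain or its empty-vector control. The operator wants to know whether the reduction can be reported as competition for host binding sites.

A hasty report would attribute all the remaining bacteria to a second receptor, when they may reflect background sticking or incomplete coverage. It would be equally mistaken to discard the experiment because the blocker came from the adhesin under test.

An adhesin's own domain becomes misleading when it self-associates. Once bound to host cells, it may recruit bacteria through their copies of the adhesin, keeping totals high and creating clumps. That situation needs a different protein that binds the same ligand. Here the immobilised domain does not capture ClfB-bearing bacteria, and treatment creates no aggregates. Continue with the ordinary competition assay.

1. Divide cells from each of at least three donors among buffer, ClfB domain and a related nonbinding domain, such as that of ClfA. Keep the two proteins at equal molarity.
2. Incubate with 6 µM protein for 40 minutes at room temperature, then wash.
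3. Add the ClfB strain for one hour at 37 °C. Run the empty-vector strain in parallel to find how low counts could reasonably fall.
4. Rinse, stain and count at least ten cells per condition without knowing the treatment.
5. Express each donor's result as 100 × treated mean / buffer mean, and compare what remains with the empty-vector background.
6. If attachment is still well above background, titrate the domain upwards. A further decline indicates that the starting dose left sites uncovered.

When the ClfB domain lowers attachment and the nonbinding domain does not, report competition for the sites that ClfB recognises. No substitute blocker is needed for that conclusion. Avoid naming a single host protein from this assay alone, because ClfB binds both loricrin and cytokeratin 10.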